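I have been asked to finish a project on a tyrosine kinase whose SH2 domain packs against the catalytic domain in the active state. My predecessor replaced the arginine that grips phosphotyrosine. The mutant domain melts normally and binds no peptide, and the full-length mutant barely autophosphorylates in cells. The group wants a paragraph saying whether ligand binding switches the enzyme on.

What would I be assuming if I said yes? I would be assuming that the substitution removed binding and changed nothing else. Yet this domain has a second job at the kinase contact, and a few residues there could be displaced without affecting the melt. That could silence the enzyme too.

I need a view of individual residues, with ligand left out so that any difference belongs to the mutation itself. I will make both SH2 domains with ¹⁵N and collect ¹H-¹⁵N HSQC spectra at matched pH, salt, temperature and concentration. For every assigned amide I will calculate Δδ = √[ΔδH² + (0.14 × ΔδN)²]. Anything about two standard deviations above the barely moving majority gets marked on the active-state structure, along with any peak that disappears.

If the marks stay in the pocket, I can argue for a selective binding defect. If they extend to the contact, I can only say that activity needs an intact pocket, which appears coupled to the interface. Shifts would not prove the contact weaker, so I would next ask whether phosphopeptide stimulates purified wild-type enzyme.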